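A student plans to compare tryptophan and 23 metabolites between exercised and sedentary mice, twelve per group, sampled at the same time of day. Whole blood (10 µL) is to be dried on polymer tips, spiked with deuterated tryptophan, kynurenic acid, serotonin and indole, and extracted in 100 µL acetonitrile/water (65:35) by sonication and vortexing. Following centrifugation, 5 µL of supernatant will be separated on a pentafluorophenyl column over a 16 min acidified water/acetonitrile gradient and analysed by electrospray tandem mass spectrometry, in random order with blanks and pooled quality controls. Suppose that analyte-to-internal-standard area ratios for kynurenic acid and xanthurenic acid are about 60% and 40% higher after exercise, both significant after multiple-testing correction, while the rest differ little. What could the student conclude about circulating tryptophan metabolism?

Following the metabolites out of the mouse, I start with whole blood, so plasma and cells both contribute. Exercise could shift plasma volume, but probably by roughly ten percent or less, and concentration alone would lift many analytes together.

On the tip, some material may oxidise or stay trapped, and more may leave with the pellet. Standards added after drying cannot fully track those losses. However, both acids are reasonably stable and extractable in aqueous acetonitrile, and I see no reason for recovery to differ by 40–60% between identically handled groups.

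At the electrospray source, co-eluting material could alter ionisation. Kynurenic acid has its own deuterated standard, which largely cancels this. Xanthurenic acid relies on a surrogate, but suppression common to both groups cancels in the comparison. A false rise would need a large, exercise-specific change at its retention time, which seems unlikely when its better-controlled chemical relative also rises.

I would conclude that exercise selectively raises whole-blood kynurenic acid by about 60% and xanthurenic acid by about 40% at this sampling time. Both are kynurenine aminotransferase products, made from kynurenine and 3-hydroxykynurenine respectively, so the pattern fits increased transamination. These relative levels do not establish flux, tissue of origin or whether clearance also changed.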